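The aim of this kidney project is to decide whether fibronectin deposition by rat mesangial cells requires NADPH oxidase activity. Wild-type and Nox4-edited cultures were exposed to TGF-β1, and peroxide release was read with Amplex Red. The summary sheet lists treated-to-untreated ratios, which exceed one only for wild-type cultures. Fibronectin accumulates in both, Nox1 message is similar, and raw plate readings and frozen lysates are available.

Compare absolute release, calculated as H₂O₂ / (mg protein × hours), across all four groups before interpreting fibronectin. A ratio of one can conceal elevated resting production, which NOX1 may maintain without extra expression as p22phox increases. Lysates will be blotted for p22phox and the other partner subunits. If edited cultures remain high, they will receive transient Nox1 siRNA, and both peroxide and fibronectin induction must decline to support compensation. Evidence for this pattern is inconsistent and comes from liver cells, so these measurements must establish whether it applies here.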